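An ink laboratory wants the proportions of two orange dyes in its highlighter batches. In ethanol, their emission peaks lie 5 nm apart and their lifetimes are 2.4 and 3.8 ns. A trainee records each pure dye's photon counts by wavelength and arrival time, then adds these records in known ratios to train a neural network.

**1. Why is the usual scaling, one factor per matrix, risky here?**

It preserves tiny spectral differences that the network learns but real inks may not reproduce, biasing the proportions.

**2. What should the trainee do instead?**

After summing, drop dim, noisy channels with one fixed mask and divide each remaining decay by its own peak height, leaving lifetime as the clue. Process real inks identically.

**3. How can the trainee tell whether it helped?**

Support is limited, so compare both scalings on real mixtures of known composition. Synthetic tests hide the bias.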